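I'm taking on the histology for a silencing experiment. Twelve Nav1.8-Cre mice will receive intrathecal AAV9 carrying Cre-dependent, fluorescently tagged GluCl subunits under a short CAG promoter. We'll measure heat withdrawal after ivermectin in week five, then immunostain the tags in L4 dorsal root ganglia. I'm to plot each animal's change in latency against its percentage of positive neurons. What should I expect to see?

I'd hope for a rising line, but my horizontal axis assumes that every expressing cell has enough protein to be recognised. If a marker hovers near background, cells get classified partly by staining variation and by my choice of threshold. Errors like that blur a real relationship.

Here the marker is fused to a channel, which probably accumulates less than soluble GFP. Even at five weeks, and even with antibodies, positive neurons may not stand apart. I should expect unstable percentages, probably too low, and a weakened correlation. I might then wrongly decide that the behaviour has little to do with expression.

I'll make RNAscope for the tags' mRNA the primary count, and order the eGFP and control probes before anyone culls. Matching sections will get the negative-control probe, and their mean plus two standard deviations will be my cutoff. I'll score at least 300 neurons per mouse with unchanged imaging settings. I also need to request Cre-negative mice, injected with the same viruses, to measure leak.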